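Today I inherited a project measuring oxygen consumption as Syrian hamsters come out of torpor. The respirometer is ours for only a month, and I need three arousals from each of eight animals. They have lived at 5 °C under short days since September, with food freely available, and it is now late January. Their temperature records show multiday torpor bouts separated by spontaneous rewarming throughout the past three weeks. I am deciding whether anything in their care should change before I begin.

Keep the present care and start measuring. A deadline like mine causes trouble when well-fed hamsters are just entering the cold, because onset is then about three months away. In that case, reducing food gradually after three weeks of acclimation can save around two months. My records show that these animals are already cycling, so there is no wait left to shorten, and cutting rations would only add risk. I'll leave food and hoards alone, continue daily checks, and use each animal's recent bout lengths to time its respirometry sessions.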